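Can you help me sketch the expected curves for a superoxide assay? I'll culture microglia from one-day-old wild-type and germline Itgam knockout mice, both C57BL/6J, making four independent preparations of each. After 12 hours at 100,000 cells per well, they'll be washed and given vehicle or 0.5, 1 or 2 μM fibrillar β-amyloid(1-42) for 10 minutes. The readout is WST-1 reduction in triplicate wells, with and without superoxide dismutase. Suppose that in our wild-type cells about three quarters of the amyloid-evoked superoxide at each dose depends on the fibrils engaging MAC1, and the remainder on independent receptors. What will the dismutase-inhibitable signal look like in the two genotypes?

Itgam encodes CD11b, the alpha chain of MAC1, so the knockout removes the receptor's share of the response. Could it also weaken NADPH oxidase itself and reduce the remainder? That would require CD11b to be needed for making or assembling the enzyme generally. The oxidase subunits are encoded by other genes, and other receptors can trigger their assembly without MAC1, so I would expect the independent routes to keep working.

For your sketch, subtract the dismutase wells from their partners, then subtract each genotype's vehicle value. Both curves will start at zero. The wild-type curve should rise from 0.5 to 2 μM, possibly flattening if the response saturates. Because the MAC1 share is the same at every dose, the knockout curve should have the same shape on a smaller scale. If wild type gave an illustrative 40, 80 and 120 units, the knockout would give roughly 10, 20 and 30.

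Expect a dose-dependent signal in both genotypes, with the knockout's rise above vehicle about one quarter of the wild-type rise at each dose.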